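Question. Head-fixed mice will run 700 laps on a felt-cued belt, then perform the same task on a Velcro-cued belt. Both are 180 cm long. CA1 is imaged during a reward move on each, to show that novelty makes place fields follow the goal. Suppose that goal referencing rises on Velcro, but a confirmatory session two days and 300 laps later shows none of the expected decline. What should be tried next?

Model answer. The condition called new is also the one that comes second. Whenever a subject can learn, these are separate properties: practice wears away newness, but cannot undo having met something else first. An effect of order can therefore pass for a response to novelty that is slow to fade.

Velcro will always be these animals' second environment. Crediting the whole rise to novelty may overstate its role, although 300 laps against 700 is too unequal a comparison to decide.

CA1 fields can become mostly goal-referenced on a second belt and stay so after equal training. The evidence is thin and laboratories disagree for unknown reasons, so this needs testing locally.

Continue with a fixed reward until the Velcro count reaches 700. Then record about 100 laps, move the reward 90 cm, and record 100 more. Compare each mouse's goal-referenced, space-referenced and intermediate fractions with its felt baseline, taken before it ever touched Velcro. In further mice, counterbalance which belt comes first, and keep a control group on its first belt through the same schedule of reward moves. A return toward baseline would support novelty. A bias that survives matched training, and is absent from the controls, would support an effect of history.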